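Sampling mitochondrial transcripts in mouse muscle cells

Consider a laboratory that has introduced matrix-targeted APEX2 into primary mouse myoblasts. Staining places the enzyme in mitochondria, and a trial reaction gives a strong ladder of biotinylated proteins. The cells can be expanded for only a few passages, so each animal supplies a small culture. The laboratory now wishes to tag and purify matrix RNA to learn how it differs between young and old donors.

The most consequential choice is the probe and its concentration. Begin with biotin-aniline at 5 mM. The familiar 0.5 mM was established for tagging proteins with biotin-phenol, and it forfeits RNA that a small culture cannot spare. Ten times more biotin-phenol is a poor remedy, since it also collects substantially more RNA from outside the compartment. Biotin-aniline gains yield without an evident penalty of this kind. A protein ladder cannot reveal the difference.

Keep the myoblasts in probe-containing medium for 30 minutes at 37°C, then expose them to 1 mM hydrogen peroxide for 10 seconds. Stop the reaction with three washes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Proceed directly to RNA extraction, DNase digestion and streptavidin capture.

Support for this dose comes from HEK293T cells, so verify it in muscle cells before using the donor series. Label spare cultures with 0.5 and 5 mM biotin-aniline, and measure recovery relative to input for mt-Co1 and nuclear Malat1 by RT-qPCR. Adopt 5 mM if mt-Co1 recovery increases while its ratio to Malat1 recovery is maintained.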